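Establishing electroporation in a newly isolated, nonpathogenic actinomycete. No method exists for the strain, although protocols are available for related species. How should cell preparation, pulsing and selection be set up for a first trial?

Start from the closest relative's protocol, using a small plasmid known to replicate or integrate in that genus.

- Establish selection first by plating untransformed cells on an antibiotic series, such as apramycin or kanamycin at 10 to 100 µg/mL.
- Grow to OD600 0.5 to 0.8 with and without 1% glycine, adding 0.05% Tween 80 if clumpy. Wash three times in 10% glycerol and concentrate 100-fold.
- Wash ice-cold if cells stay dispersed. Cold makes some strains clump, which may lower yields, so if yours clumps, compare cold and room-temperature washes on a split culture, icing both final suspensions.
- Pulse 80 µL with 0.5 µg DNA in 2 mm cuvettes at 1.5, 2.0 and 2.5 kV (25 µF, 200 ohms).
- Recover for four hours in rich medium. Include no-DNA and survival controls, and confirm colonies by PCR.

Compare ordinary and unmethylated plasmid, since restriction often blocks new isolates. If the strain is mycelial or nothing works, try conjugation from E. coli ET12567/pUZ8002.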